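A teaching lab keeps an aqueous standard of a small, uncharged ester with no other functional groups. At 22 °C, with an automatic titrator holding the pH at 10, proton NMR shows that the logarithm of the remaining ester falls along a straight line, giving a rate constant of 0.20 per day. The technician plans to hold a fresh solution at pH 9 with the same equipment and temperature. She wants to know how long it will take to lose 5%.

**1. When is it unsafe to scale an ester's hydrolysis rate tenfold per pH unit?**

It is unsafe for polymers of 2-(dimethylamino)ethyl acrylate, where mild acid protects far less than that rule predicts, probably because neighbouring amino groups alter the ester's environment. Those polymers also hydrolyse quickly at first and more slowly later, so they need a rate for each phase at the storage pH.

**2. Does that concern apply to this standard?**

It does not. This ester is a small, uncharged molecule, with no neighbouring amino groups and no chain on which carboxylates can accumulate. Its straight logarithmic plot shows a single phase. Both pH values are alkaline, where hydroxide attack dominates for simple esters, so the usual scaling is appropriate.

**3. How long can the solution be held?**

Lowering the pH by one unit cuts hydroxide tenfold, giving k = 0.020 per day. The time to 5% loss is −ln(0.95)/k = 0.051/0.020, or about two and a half days. The technician can schedule fresh solution every two days.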